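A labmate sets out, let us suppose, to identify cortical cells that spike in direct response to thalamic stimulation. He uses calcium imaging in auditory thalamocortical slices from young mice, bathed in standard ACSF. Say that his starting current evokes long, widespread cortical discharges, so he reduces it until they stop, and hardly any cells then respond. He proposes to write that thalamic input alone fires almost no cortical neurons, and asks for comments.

The conclusion does not follow. In this preparation, the widespread discharges, called UP states, can be triggered by currents too small to yield detectable short-latency spikes. By going beneath their threshold, he may also have gone beneath that of the cells he wanted. Evidence for this ordering is limited, and its cause is unsettled: a few excitable layer 5 neurons might start the bursts, or sparse direct spikes might go unnoticed. His original setting would overcount, because most responders there fire only in bursts.

He should first sweep about 10–150 μA, scoring pulse-locked spikes and UP states separately in layers 4 and 5. Unless dependable early spiking levels off below burst threshold, he should return to a current at which four pulses at 40 Hz evoke bursts on successive trials, then wash in 40 μM APV. He can image once the bursts are gone and the early field potential is still present.

That potential vouches for synaptic input only, and the drug may stop some direct spiking. He should withdraw the claim and offer any APV map as a partial, possibly unrepresentative sample.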